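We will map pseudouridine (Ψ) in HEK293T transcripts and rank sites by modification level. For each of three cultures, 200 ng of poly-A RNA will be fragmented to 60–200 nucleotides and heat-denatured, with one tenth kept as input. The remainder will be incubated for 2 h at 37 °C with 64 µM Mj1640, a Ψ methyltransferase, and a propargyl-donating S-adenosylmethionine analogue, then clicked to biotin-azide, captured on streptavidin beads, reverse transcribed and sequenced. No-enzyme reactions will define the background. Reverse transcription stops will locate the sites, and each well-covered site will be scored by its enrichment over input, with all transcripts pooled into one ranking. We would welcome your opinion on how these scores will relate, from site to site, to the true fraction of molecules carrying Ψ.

I start from what enrichment measures: the fraction of molecules carrying Ψ, multiplied by the chances that the Ψ is labelled, captured and read as a stop. A pooled ranking needs those chances to be similar across sites.

Labelling worries me most. Mj1640 is a tRNA enzyme that normally methylates Ψ54 in the T-arm, so I expect it to favour similar sequences and folds. Denatured fragments will also refold at 37 °C. Could 64 µM enzyme drive every site to completion? It greatly exceeds the few picomoles of RNA, but excess does not guarantee that poor substrates finish reacting with an unnatural cofactor. A fivefold efficiency gap, which seems plausible, would let a favoured site at 20% outrank a poor one at 80%. Stop efficiency adds further context dependence. Input corrects for abundance and no-enzyme reactions for background, but neither reveals these biases.

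I therefore expect only a loose positive relationship, with reproducible misranking that favours the enzyme's preferred contexts. Scores should compare better for one site across samples. To rank different sites, I would calibrate with synthetic RNAs of known Ψ fraction in matching contexts, and check a range of sites by an independent quantitative method such as bisulfite-induced deletion sequencing.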